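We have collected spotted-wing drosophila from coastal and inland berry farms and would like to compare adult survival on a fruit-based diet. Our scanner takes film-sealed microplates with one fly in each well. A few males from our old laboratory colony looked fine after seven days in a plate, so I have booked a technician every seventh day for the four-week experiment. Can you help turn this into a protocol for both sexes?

First, rebook the technician for Monday, Wednesday and Friday. That means about eleven transfers in place of three, so cut the plate count if necessary.

Water from the diet can collect as droplets inside covered wells, where it appears to be a greater danger than dried-out food. Tolerance depends on the stock. Young colony males therefore cannot vouch for field populations, females or older flies, and unequal accidental losses could pass for local adaptation.

Use the 96-well format with around 170 µL of diet, sealed after it cools and its surface dries. Avoid switching to wider wells, which may worsen survival late in life. Slit a cross above each fly and aspirate it into the same position on the next plate. Keep the scanner from warming one side.

This advice is borrowed from a few melanogaster strains, and condensation is only the likely culprit. To check it in your species, divide each day's deaths by that morning's living flies and plot the result with transfer dates marked. Repeated rises that reset on fresh plates point to the housing.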